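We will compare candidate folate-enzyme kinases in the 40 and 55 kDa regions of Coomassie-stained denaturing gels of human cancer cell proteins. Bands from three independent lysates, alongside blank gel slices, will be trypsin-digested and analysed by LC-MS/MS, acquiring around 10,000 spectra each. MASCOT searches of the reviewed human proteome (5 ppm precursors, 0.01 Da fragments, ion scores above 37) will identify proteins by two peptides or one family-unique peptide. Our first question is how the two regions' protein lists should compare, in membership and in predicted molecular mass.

Denaturing gels separate proteins mainly by chain length, so each slice holds the many proteins that migrate at about that size. Separation is imperfect, because abundant proteins smear, fragments run low and some modified proteins run high.

Could chance matches among 10,000 spectra blur the comparison? They would have to supply a substantial share of each list. However, a 5 ppm window leaves relatively few candidate peptides per spectrum, and a wrong one will seldom score above 37 with fragments matched to 0.01 Da. A few single-peptide identifications may be false, but these cannot shift a pattern set by proteins with several peptides in three lysates.

We therefore expect largely different lists, with predicted masses clustering near 40 and 55 kDa, and replicates of one region resembling each other more than the other region. The shared minority should include abundant proteins such as actin and tubulin, plus keratins also found in the blanks. Kinases found reproducibly in one region, and absent from blanks, will be taken forward as that region's candidates.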